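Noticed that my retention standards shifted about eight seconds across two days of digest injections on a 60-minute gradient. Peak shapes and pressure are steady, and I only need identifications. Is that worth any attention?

No, eight seconds over two days is normal. It amounts to about 0.2% of your gradient, and small changes in room temperature, mobile phase composition or column conditioning easily account for it. With steady pressure and peak shapes, there is nothing to fix or rerun.

Your identifications rest on precursor masses and fragment spectra, so a standard database search won't be affected. Retention time rescoring and matching between runs also cope comfortably with a shift that small.

Keep injecting and logging the standards as usual. It helps to note when you change solvents or columns, since small steps often line up with those dates. I'd only look again if the shift grew towards a minute, or came with broader peaks, a pressure change or fewer identifications in your QC.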